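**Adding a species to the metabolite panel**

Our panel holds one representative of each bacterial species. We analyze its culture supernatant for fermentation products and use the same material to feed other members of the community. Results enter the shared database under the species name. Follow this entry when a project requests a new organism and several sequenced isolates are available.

1. Identify the enzymes making your target products, and examine each isolate's genes for disruptions. Even type strains lose functions: Gardnerella vaginalis ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and produces no measurable formate, unlike UPII 315-A and other Gardnerella.
2. Demonstrate production by the actual isolate, correcting for medium background. A missing product hides exchanges, such as formate uptake by another vaginal anaerobe.
3. Favor the type strain only among verified producers, because database users will attribute its behavior to the whole species.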